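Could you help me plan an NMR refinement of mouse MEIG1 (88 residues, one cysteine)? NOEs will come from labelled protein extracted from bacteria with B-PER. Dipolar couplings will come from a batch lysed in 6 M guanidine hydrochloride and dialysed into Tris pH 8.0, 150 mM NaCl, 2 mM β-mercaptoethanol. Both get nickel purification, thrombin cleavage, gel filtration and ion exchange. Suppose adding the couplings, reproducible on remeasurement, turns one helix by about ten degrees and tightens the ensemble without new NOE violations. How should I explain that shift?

The two restraint sets come from differently treated batches, so the first question is whether they describe the same molecule.

Guanidine unfolds the coupling sample, which could leave some of it misfolded. However, an 88-residue protein with one cysteine has no internal disulfide to scramble and is a good candidate for reversible folding. Guanidine does not carbamylate as urea can, and gel filtration and ion exchange should remove aggregates and disulfide dimers. A stable alternative fold differing only by a slight helix tilt is unlikely. Conversely, B-PER exposes the NOE sample to mild detergent, but enough would have to remain bound through three columns to alter helix packing, which is also unlikely. Nickel, Tris, salt and thrombin offer no evident reason for a difference, given the shared purification.

Mercaptoethanol deserves separate thought because it oxidises at pH 8 and can form a mixed disulfide with cysteine, adding 76 Da. To move a helix, this adduct would need to occupy a packing site in much of the sample. It would then noticeably shift nearby amide peaks, whereas an exposed adduct would have little structural effect. An HSQC overlay in matched buffer, already needed to transfer assignments, and an intact mass would reveal it.

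Against these possibilities, ten degrees is an ordinary uncertainty for a helix positioned by NOEs. These are loose, short-range distance bounds, while couplings orient bonds in a common molecular frame. The absence of new violations shows that the NOEs allow both orientations.

The shift is therefore best explained as improved definition of a helix orientation that the NOEs left underdetermined, with no need to invoke a conformational change. Tightening alone is expected from adding restraints, so support the gain in accuracy with a Q factor for couplings withheld from refinement, alongside the HSQC overlay.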